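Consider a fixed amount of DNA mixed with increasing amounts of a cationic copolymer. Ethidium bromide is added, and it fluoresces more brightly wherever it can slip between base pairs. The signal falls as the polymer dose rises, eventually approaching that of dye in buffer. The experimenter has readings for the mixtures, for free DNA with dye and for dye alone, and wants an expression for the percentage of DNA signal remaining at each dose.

Every mixture contains polymer, but the intended blank contains none. That matters because a polymer can quench ethidium directly, by about a quarter in the case of some PNIPAm-graft-PEG-block-polylysine copolymers.

1. Let B be the reading of dye alone and D that of free DNA with dye. Neither contains polymer, so fully accessible DNA contributes D − B.
2. Let the polymer quench a fraction q of the background at a given concentration. The background then becomes P = (1 − q)B.
3. Let a be the relative dye accessibility. A mixture reads as its background plus its remaining DNA signal, so S = P + a(D − B).
4. Rearrange to obtain the percentage, 100a = 100 × (S − P)/(D − B).
5. Compare this with the usual expression, 100 × (S − B)/(D − B). The usual result is too low by 100 × qB/(D − B) points.

The last step shows why reaching the dye-only level does not establish complete exclusion. If S equals B, q is 0.25 and D is three times B, the usual expression gives zero when accessibility is 12.5%. Replication cannot help, because every replicate shares the error.

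P must therefore be measured. For each polymer concentration, prepare a DNA-free well with identical dye, buffer, incubation and heat treatment, and read it on the same plate as B, D and S. Calculate q = 1 − P/B for yourself, since the one-quarter figure is tentative. If q is zero within error throughout, B serves as the blank. Otherwise, use step 4.

The derivation assumes that bound polymer quenches like free polymer and that intercalated dye is unaffected, so it is approximate. Look for a plateau and verify binding by gel retardation. Because a is not the uncondensed fraction, assess compactness separately by light scattering.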